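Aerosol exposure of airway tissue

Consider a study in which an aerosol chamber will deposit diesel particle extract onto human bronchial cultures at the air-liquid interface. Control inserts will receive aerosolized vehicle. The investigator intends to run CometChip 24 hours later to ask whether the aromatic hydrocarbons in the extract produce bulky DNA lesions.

Such lesions require repair inhibitors for detection, but the monolayer formula is a poor default. In liquid-dosed bronchial inserts, 1 mM hydroxyurea with 10 µM cytarabine elevates control damage, whereas one quarter of that still uncovers benzo[a]pyrene lesions. For aerosols and mixtures, the starting point is therefore 0.25 mM and 2.5 µM, supplied basally for 24 hours. Verify it in the chamber against neighboring concentrations and no inhibitors, using vehicle and benzo[a]pyrene. Select a noncytotoxic pair that detects the positive control while holding background at or below 20–30% tail DNA.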